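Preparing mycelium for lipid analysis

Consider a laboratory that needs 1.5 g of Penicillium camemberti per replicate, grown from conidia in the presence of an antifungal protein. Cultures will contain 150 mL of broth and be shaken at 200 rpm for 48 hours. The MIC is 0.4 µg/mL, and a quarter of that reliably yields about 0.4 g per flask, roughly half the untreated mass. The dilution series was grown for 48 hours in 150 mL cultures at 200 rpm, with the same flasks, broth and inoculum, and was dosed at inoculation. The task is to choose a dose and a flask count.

The first thing to establish about an MIC is how it was obtained. A value from static microplates can badly overestimate the dose that a strongly shaken culture will tolerate from inoculation. For at least one antifungal protein, growth can fail at about a sixtieth of the plate value, so such a transfer calls for a fresh titration reaching well below MIC/100.

Here the dilution series was already grown in the final vessel under the final conditions. No change of format is involved, and the measured yield can be used directly.

The laboratory should therefore use MIC/4, or 0.1 µg/mL. The number of flasks is the required mass divided by the treated yield per flask, rounded up. Since 1.5 divided by 0.4 is 3.75, each replicate takes four treated flasks. Each flask receives 15 µg of protein, making 60 µg per replicate. Untreated controls are grown alongside, and both sets are weighed at harvest to confirm that treated cultures still reach about half the control mass.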